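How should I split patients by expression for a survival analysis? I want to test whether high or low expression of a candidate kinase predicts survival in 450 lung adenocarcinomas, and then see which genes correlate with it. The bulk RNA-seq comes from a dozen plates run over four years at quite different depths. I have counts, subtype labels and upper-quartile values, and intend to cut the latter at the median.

Correct before cutting. Many genes don't scale proportionally with library size, so upper-quartile values can partly sort patients by sequencing depth, and in cohorts like yours they distort gene-gene correlations. PCA can miss this.

Apply RUV-III to log counts, with control genes that carry unwanted variation but little biology. For pseudo-replicates, average each subtype within plates containing at least two or three of its tumours, matching those averages across plates. Pick a factor number that lowers library-size dependence and preserves known biology. Take both your median split and your correlations from the output.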